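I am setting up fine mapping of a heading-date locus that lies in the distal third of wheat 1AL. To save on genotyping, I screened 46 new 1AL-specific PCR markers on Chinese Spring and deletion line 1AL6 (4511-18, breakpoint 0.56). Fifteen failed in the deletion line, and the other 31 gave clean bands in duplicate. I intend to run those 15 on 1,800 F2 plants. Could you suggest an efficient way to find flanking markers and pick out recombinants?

Recover the 31 discarded markers first, because your closest flanking markers could be among them. Despite its nominal breakpoint, 1AL6 retains some sequences from the distal 0.61–1.00 bin, so a band does not prove a proximal position. The evidence is limited, but you can check your stock directly.

Score all 46 on 1AL1 (0.17) and 1AL3 (0.61), confirming that anything missing from 1AL3 is also missing from 1AL1. Keep every marker absent from both, whatever 1AL6 shows. Map the polymorphic ones in a small F2 subset, then screen the remaining plants with the closest reliable flanking pair.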